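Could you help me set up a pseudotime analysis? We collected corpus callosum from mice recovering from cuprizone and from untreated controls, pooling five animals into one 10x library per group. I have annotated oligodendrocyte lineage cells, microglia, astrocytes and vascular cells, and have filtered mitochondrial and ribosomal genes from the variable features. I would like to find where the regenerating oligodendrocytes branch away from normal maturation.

Library artifacts tend to recur across unrelated cell types. In mouse data, Cmss1 and Cdk8 can rise this way, pass your filters and produce a false branch.

Before fitting trajectories, compare your libraries within each of your four populations. Flag genes shifting more than twofold in one direction in all four, retaining coherent programs such as inflammation. Take the others out of your variable features, together with Cmss1, Cdk8, Gm42418 and Malat1, and rerun PCA. These genes do not affect every dataset, so fit pseudotime both ways. Pursue branches that persist, and confirm them with replicate libraries.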